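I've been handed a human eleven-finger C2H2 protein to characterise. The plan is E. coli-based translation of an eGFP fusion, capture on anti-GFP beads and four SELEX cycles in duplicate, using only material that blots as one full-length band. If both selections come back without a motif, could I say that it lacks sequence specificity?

Most people would fear truncation of such a long array, but the single full-length band would dispose of that.

What bothers me is letting a completed first stage vouch for the last. Systems that clear a low hurdle can still fail a higher one, so success gets overcalled. Fly larvae short of moulting hormone can manage one moult on extra cholesterol, probably through leftover enzyme activity, without really being rescued.

Finishing translation is my one moult. I'd be crediting the preparation with untested activity, and might write off a real binder. Duplicates would share that weakness.

So I couldn't say it. Bacterial translation gives motifs for only about a tenth of these proteins, human lysate a sixth, and wheat germ extract about half, for unknown reasons. I'll start with SP6 wheat germ reactions, 5 µL per selection per cycle, trying full-length and array-only constructs. I'll judge them by enrichment, and try lysate only if both fail.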